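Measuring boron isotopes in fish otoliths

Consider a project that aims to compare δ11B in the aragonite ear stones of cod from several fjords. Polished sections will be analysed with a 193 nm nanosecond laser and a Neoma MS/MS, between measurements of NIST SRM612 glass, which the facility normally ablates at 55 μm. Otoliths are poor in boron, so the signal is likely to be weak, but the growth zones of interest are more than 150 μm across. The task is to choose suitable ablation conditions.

Most people would first open up the beam on the otolith and leave the glass method alone. That gives more signal, but it also shifts the ratio. On the Neoma MS/MS with a nanosecond laser, carbonate δ11B rises as the sample beam grows beyond the glass beam. This is opposite to the fall found on Neptune instruments and predicted by a plasma-loading model, so a correction borrowed from either would worsen the error.

The way to avoid the rise is to treat otolith and glass alike. Keep their beam diameters within 10 μm and their laser settings identical. For a weak signal, take both to 80 μm, at about 4.5 J/cm² and 12 Hz. Under these conditions, expect carbonate means to agree with reference values within uncertainty.

Next, look at the 11B intensity. Reproducibility is typically better than 1‰ from about 40 mV upward. If the otoliths fall short, allow for poorer precision and place more replicate spots in each zone. Take both beams past 80 μm only after checking accuracy at the larger size.

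The response to beam size may differ with the unit and its tuning, so check yours with a homogeneous, boron-rich carbonate standard. Fix the glass at 80 μm and cycle three times through carbonate spots of about 57, 80 and 113 μm. These provide half, equal and double the glass beam's area. For each size, calculate:

offset = mean measured δ11B − accepted δ11B

Do not substitute the 80 μm result for the accepted value, because its offset would then be zero however wrong it was.

Finally, if the otoliths ablate very fast, confirm accuracy at matched beams with a standard that ablates similarly. Then measure the fish from every fjord, and all their bracketing glass, with one beam size and one set of laser conditions.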